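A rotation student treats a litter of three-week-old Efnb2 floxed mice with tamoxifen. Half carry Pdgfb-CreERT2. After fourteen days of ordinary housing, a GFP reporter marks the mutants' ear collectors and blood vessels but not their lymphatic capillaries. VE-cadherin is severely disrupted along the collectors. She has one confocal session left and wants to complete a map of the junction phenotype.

Question 1. Can she skip the GFP-negative capillaries?

No. Imaging only where Cre acted can underestimate the phenotype. Capillaries depend on the collectors receiving their lymph, and their buttons can become disordered within fourteen days of deletion in those collectors, without injury or inflammation.

Question 2. How should she use the session?

She should locate blind-ended capillaries in both mutants and treated Cre-negative littermates, and record button length, spacing and orientation for each animal. The littermates define the normal range, because escaping recombination does not guarantee normal junctions. She should look for irregularity, since buttons normally have gaps. Only juvenile ear images support this prediction, so she must measure how widespread any change is.

Question 3. If these buttons are abnormal, what would the same defect after pan-lymphatic deletion prove about autonomy?

It would leave the matter open, because collector damage could account for it. To demonstrate that capillary cells need the gene themselves, she would have to delete it sparsely or only in capillaries, keeping the collectors healthy.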